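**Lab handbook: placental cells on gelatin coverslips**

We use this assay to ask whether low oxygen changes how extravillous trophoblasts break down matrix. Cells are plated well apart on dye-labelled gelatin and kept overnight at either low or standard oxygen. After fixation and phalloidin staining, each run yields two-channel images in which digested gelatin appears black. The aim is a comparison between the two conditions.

Most protocols score only the black spots covered by a cell. This overlooks digestion by protease shed in vesicles, which may respond much more strongly. Summing everything per cell would mask the difference between the two sources.

1. Match density and incubation time, because distant digestion depends on how many cells secrete and for how long.
2. Include an unseeded coverslip, because gaps between cells may be truly digested and cannot serve as blanks.
3. Sort spots blind using a filled actin mask, to keep the sources apart.
4. Report the percentage of degrading cells and covered spots per degrading cell, to describe local digestion.
5. Report uncovered spots ÷ cell-free area, because the exposed area varies between fields.
6. Track cells on identical gelatin at each oxygen level, because wandering cells leave holes and speed depends on substrate. Similar speeds argue against extra travel, although more active cells could still leave more footprints.
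7. Repeat independently at least three times. The approach has limited testing, so confirm secretion by conditioned-medium zymography, staining spots for protease and CD63, and protease depletion.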